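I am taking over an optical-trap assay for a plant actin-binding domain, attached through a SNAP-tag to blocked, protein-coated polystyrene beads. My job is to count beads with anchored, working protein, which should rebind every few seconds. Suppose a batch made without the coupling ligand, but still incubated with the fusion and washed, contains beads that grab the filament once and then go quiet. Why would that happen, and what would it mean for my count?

A quick tally would treat every binder as carrying an anchored molecule, and could come out too high. If beads can bind without the ligand, some binders in my coupled batch may be doing the same. Covalent chemistry doesn't prevent adsorption, and blocking is no guarantee against it.

This behavior has been noticed with HaloTag ezrin on BSA-coated silica, though only in passing and at no established frequency. For my protein and surface it is a risk that I must measure. The reason is open, too. The pull might strip weakly adsorbed protein from the blocking layer. A poorly accessible molecule or a nonspecific contact might instead bind too rarely for me to see it twice. A rupture won't tell me which link failed, so I shouldn't build a correction on either story.

I can still make a decision by working through these steps.

1. I'll prepare beads with and without ligand side by side, then block, incubate with the full fusion and wash them identically. A tag-only control couldn't show adsorbed active protein.

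2. I'll keep some beads without fusion protein to ask separately whether the surface catches actin.

3. I'll scan about 50 to 100 coupled beads and as many ligand-free ones before rejecting any.

4. After each first event, I'll continue for about ten times the usual interval on repeating beads, since a short scan can make an anchored molecule look like a one-time binder.

5. I'll list single-event beads separately and calculate results with and without them.

If ligand-free beads repeat, I'll try better washing or blocking first. If they prove silent, common singles on coupled beads will send me looking for slow rebinding or pulling damage, while rare singles will mean the usual analysis with an upper bound on background. If they bind once while coupled beads keep rebinding, I'll require two events, and describe that as a working rule whose benefit is unproven.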